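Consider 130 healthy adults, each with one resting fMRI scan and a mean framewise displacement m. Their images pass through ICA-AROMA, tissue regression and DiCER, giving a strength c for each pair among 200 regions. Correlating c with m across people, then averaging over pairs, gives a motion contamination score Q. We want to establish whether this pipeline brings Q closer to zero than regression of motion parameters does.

Conventionally Q is calculated once, which ignores its dependence on ICA's random starts.

Those starts determine which components are removed. DiCER fits its regressors to the remainder, magnifying the differences. Every c therefore varies, and correlating across this many people does not cancel the disturbance.

Hence run k yields Qₖ = μ + εₖ, where μ is the expected score and εₖ has standard deviation s. Averaging K independent scores estimates μ with standard error s/√K.

So repeat everything from ICA onward with about ten seeds. Report mean Q and its range. A competitor within that range ranks differently depending on the run.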